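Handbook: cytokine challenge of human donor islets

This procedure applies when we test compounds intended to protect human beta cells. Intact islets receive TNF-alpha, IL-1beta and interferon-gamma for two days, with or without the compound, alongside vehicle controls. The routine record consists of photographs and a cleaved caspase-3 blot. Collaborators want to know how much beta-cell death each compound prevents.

1. Measure beta and non-beta survival separately at your working dose, because blots cannot identify who died. In mouse islets, cytokines kill both, and even streptozotocin loses selectivity between about 1 and 1.5 mM overnight. Human thresholds need their own titration.
2. Combine medium and dispersed islets, so shed cells count.
3. Stain for viability and insulin, then run cytometry to separate the living populations.
4. Divide each population's living share of all cells, dead included, by its vehicle share. Call injury selective only if non-beta survival holds near one, and judge protection from beta survival.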